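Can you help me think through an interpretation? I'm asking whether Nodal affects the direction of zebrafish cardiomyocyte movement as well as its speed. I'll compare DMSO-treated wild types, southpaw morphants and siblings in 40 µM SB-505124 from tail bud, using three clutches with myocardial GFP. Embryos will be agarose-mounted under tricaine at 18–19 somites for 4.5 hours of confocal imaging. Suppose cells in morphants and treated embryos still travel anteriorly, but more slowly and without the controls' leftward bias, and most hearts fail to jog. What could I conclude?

Let's start with what the two perturbations share. We might worry that SB-505124 also blocks Bmp, which influences cardiac movement too. But it targets ALK4, ALK5 and ALK7, with little activity against Bmp type I receptors. Although 40 µM sounds high, that is the bath concentration, and tissue exposure is probably lower. For Bmp inhibition to explain our result, we would also need the southpaw morpholino to produce the same phenotype by coincidence. Their agreement points to Nodal, and starting the drug at tail bud spares its earlier role in mesendoderm induction.

Next, could slowing alone look like lost direction? If we only measured leftward displacement, it could, because shorter tracks shrink every component. So we compare the angles of net displacement relative to the midline, after correcting for drift. Pure slowing preserves those angles, and 4.5 hours of continued anterior travel should give us tracks long enough to measure them.

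We can therefore conclude that Southpaw/Nodal signalling both increases cardiomyocyte speed and supplies the leftward bias, consistent with the failure to jog when it is lost. Anterior movement persists through largely Nodal-independent cues. We haven't shown that Nodal is a chemoattractant or acts directly on each cell, since faster movement on the left could itself turn a connected sheet. Comparing left and right cell speeds in our tracks would help explore that.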